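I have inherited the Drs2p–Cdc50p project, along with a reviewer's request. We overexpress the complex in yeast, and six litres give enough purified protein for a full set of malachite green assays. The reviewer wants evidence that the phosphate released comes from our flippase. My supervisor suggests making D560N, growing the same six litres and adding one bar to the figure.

Six litres may leave me with very little. Replacing the phosphorylated aspartate can sharply lower expression of both Drs2p and Cdc50p. Any contaminating ATPase that travels with them would be depleted too, so an empty bar would not answer the reviewer.

I will make E342Q my control. It blocks dephosphorylation, keeps Cdc50p and purifies at wild-type levels. The size of the D560N shortfall is not established, so before scaling up either mutant, I will grow small cultures beside wild type and blot eluates from equal culture volumes for both subunits.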